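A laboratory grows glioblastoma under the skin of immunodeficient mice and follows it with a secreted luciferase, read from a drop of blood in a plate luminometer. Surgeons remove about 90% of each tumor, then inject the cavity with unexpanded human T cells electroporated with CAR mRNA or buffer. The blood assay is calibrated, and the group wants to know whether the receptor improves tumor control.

Blood signal roughly tracks living tumor, so its log change reflects growth minus background killing minus CAR killing, accumulated over time.

CAR killing fades with expression, around day 8. Background killing, possibly alloreactive, emerges about then and can eventually clear 80–100% of these small remnants. By one month both arms may sit at the assay floor, so counting remissions hides the CAR term.

During days 2–8, however, subtracting the mock arm's change cancels growth and isolates CAR killing. Make that difference the primary endpoint.

1. Measure a baseline once reporter from the excised tissue has cleared, and enforce a residual tumor cutoff.
2. Sample on days 2, 4, 6 and 8.
3. Compare log(signal/baseline) against same-donor mock cells, with irrelevant-CAR and saline arms for specificity.
4. Use 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of that change and Δ is the difference sought.

Consider five days of expansion to reduce background clearance. Evidence is thin, and the timing comes from two doses of expanded cells, so pilot each donor before fixing the window.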